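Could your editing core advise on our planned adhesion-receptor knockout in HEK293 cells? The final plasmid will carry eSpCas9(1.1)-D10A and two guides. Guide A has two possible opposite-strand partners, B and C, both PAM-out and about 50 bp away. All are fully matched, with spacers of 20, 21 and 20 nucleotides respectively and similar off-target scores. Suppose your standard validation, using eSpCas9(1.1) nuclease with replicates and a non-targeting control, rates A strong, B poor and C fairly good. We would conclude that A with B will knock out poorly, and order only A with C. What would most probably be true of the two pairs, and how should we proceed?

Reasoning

Does geometry separate the pairs? No, both are PAM-out at a distance that suits D10A. The off-target scores don't separate them either. What stands out is B's 21-nucleotide spacer. High-fidelity Cas9 variants can lose activity with an extra 5′ base, so a poor nuclease score is believable.

But what does that score measure? Indels mostly require both strands to be cut. HNH cuts the target strand, and RuvC cuts the displaced one. A guide that supports only nicking would look poor, because single nicks are usually repaired cleanly.

Could B be such a guide? The eSpCas9(1.1) substitutions improve specificity by weakening the groove that holds the displaced strand. That is RuvC's substrate. The guide's 5′ end also sits near RuvC. So the extra base could plausibly hurt RuvC cutting more than HNH cutting. Would the final enzyme care? It wouldn't, since D10A already disables RuvC. B only needs to bind and support an HNH nick opposite A's.

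Could B simply be bad? Yes. It might misfold, bind poorly or fail to activate HNH, and then the pair would suffer. But replicates and a non-targeting control can't distinguish those faults from a failure to cut the second strand.

I therefore expect A with C to work, and I lean towards A with B working too, perhaps comparably. I'm only moderately sure about B, but much surer that the nuclease test can't rule it out. Build both pairs in the actual eSpCas9(1.1)-D10A plasmid, compare loss of surface receptor, and choose on that result.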